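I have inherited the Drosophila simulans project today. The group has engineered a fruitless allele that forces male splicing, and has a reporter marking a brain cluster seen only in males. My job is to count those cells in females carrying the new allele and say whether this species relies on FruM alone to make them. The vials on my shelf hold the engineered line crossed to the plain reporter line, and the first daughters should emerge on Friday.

What will be on their other chromosome? It will be wild-type fru, and that worries me. In melanogaster, fru^M/+ females develop an incomplete Tk-GAL4 cluster, although the same single copy gives the full cluster opposite the fru^4-40 deficiency. A low count on Friday could thus look like a species difference when it comes from the allele pairing. The precedent is one cell class with no known mechanism, so I have to test it here.

I need a simulans allele that eliminates FruM as fru^4-40 does, bred into the reporter line. Females with the male-splicing allele over that one will be my sufficiency test, and Friday's daughters will form a separate group. I also want ordinary females, wild-type males, and males carrying the loss allele over each of the other two.

I must check where the reporter sits, since a knock-in can weaken fru, as fru^FLP does.

Then I will count per hemibrain, noting faint cells, run ANOVA with Tukey's test across genotypes, and compare registered arbors. Doublesex becomes a serious candidate if the deficit survives removal of the wild-type allele.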